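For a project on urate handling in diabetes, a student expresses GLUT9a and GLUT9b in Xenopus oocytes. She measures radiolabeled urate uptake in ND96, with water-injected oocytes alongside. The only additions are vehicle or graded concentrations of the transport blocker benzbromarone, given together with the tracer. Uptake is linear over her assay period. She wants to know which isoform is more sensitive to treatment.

**1. When can ND96 distort an isoform comparison?**

It can when regulation depends on the oocyte's own insulin receptor. Even its 2 mM K⁺ can conceal a severalfold insulin response, so such experiments need isotonic K⁺-free medium during treatment and uptake.

**2. Does that apply to her experiment?**

It does not. She adds no insulin, and benzbromarone acts directly on the transporter.

**3. How should she proceed?**

She should keep ND96, subtract the matching water-injected background, express uptake relative to vehicle, and compare the fitted IC₅₀ values with their confidence intervals.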